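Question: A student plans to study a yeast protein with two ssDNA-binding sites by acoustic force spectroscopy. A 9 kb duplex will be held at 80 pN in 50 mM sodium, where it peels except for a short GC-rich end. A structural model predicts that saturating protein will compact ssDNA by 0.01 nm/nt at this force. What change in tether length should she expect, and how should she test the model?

Model answer: The tether contains a stressed element and a relaxed one, joined at one end. If further connections form along such a pair, they become springs in parallel. Each carries part of the force, so their extension falls without any folding.

The GC-rich end retains the peeled strand, and a protein with two sites might connect it to the stressed one. Whether this protein does so is unknown. The model alone predicts 90 nm of shortening, but she might see several times that, and wrongly reject a correct structure in favour of extensive wrapping.

She should first calculate the shortening from load sharing, x(F) − x(F/2), using the extension curve of bare ssDNA. At 80 pN it is about 0.05 nm/nt, or 450 nm. A change near that would probably reflect coupling, and even 90 nm could be partial coupling. To test the model, she should anchor one strand at both ends, remove the other enzymatically, and repeat at the same force and salt with saturation confirmed. That is the tether on which to look for 90 nm.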